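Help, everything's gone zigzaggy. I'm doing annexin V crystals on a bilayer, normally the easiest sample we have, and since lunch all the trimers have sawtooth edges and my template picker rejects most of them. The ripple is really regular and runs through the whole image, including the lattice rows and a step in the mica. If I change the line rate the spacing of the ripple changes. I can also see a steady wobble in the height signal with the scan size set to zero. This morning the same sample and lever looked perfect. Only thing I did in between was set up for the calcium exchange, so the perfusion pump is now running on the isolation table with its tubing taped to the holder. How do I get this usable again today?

It's almost certainly the pump shaking the instrument. A vibration at a fixed frequency explains both the ripple changing with line rate and the wobble at zero scan size. Switch the pump off and watch the height signal to confirm, then retract the tip before moving anything.

- Put the pump on a separate bench or the floor, on foam, and check that the table floats freely.
- Untape the tubing from the holder. Use soft tubing with a slack loop, anchored to something heavy off the table and again on the table.
- If the wobble returns only with flow, it's pulsation. Slow the flow and add a trapped-air damper, or use gravity feed. Check that the outlet isn't sucking air intermittently.
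- If it persists with the pump off, unplug it and remove the tubing. A peak at 50 or 60 Hz or a multiple suggests electrical pickup, so check the grounding. If lowering the feedback gain removes it, the loop was ringing.

The surest fallback today is to pump only between movies, or exchange by pipette in small steps, keeping the sample wet. Hold calcium at about 2 mM while troubleshooting so the lattice survives.

Leave the picker's thresholds alone and retake the affected movies. A notch filter can remove height ripple, but won't reliably straighten the sawtooth edges.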